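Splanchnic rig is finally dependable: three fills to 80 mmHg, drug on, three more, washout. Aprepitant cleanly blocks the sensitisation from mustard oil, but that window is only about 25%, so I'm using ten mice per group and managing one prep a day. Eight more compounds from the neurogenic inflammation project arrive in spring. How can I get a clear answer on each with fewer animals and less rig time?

I'd screen the eight in a CGRP release assay and save the rig for the best two or three. Your present design would take 80 recording days before controls, whereas one colon gives about four segments and you can run several mice a day.

Equilibrate segments in oxygenated buffer at 37°C, preincubate with compound for 30 minutes, then collect basal and mustard oil samples for five to ten minutes each, in about 300 µL with peptidase inhibitors. Pilot 30 to 100 µM mustard oil for a submaximal response. With one vehicle segment per mouse and positions rotated, 16 mice give six segments per compound. Use a TRPA1 antagonist as the positive control in the pilot. Compounds acting downstream of release, as aprepitant should, will be missed, so rank those in a cell assay for their receptor.

Before spring, try widening the rig's window, since doubling it at the same scatter would take you from ten mice to about four. For compounds acting on substance P release or signalling, pilot slow, high-pressure distension without mustard oil. Unlike brief fills, it can make about a third of the response NK1-dependent. At 1 mL/h, run two reference ramps to 40 mmHg, add drug, then ramp once to 120 mmHg over about ten minutes, normalising to the second reference peak. This isn't widely validated, so compare 10 µM aprepitant with vehicle, five preps each, and switch only if the separation is cleaner.

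Reanalyse your existing recordings by pressure band and, if you can sort spikes, by unit, because unresponsive fibres dilute the effect. Fix your endpoint and responder criteria before testing new compounds. If neither approach helps, pilot an inflammatory soup or colons from mice with colitis, rechecking that aprepitant still works.

If you keep mustard oil, test whether sensitisation holds through two further sets of fills. If so, run baseline, mustard oil, then compound in each prep, with vehicle time controls. That removes much of the variation between animals, although it tests reversal rather than prevention. Avoid relying on a second mustard oil challenge, because TRPA1 desensitises.

If all eight must go on the rig, randomise them against one shared, interleaved vehicle group, with an occasional aprepitant prep. Use a concentration well above the IC50, review at four preps, drop those showing less than about a third of aprepitant's effect, and take the rest to ten. You may lose a weak compound, but should keep the strong ones.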